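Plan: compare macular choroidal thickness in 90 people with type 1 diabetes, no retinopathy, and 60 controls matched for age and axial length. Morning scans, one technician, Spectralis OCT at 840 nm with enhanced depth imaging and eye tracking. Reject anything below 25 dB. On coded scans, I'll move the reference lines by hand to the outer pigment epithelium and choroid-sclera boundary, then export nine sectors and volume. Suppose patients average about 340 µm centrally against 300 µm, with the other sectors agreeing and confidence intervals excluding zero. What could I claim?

The hardest line to place is the choroid-sclera boundary, because the 840 nm signal fades with depth. Could that create the difference? Enhanced depth imaging with tracked averaging normally shows this boundary at 300–340 µm. Manual placement might vary by roughly 10–20 µm per eye, but on coded scans that error shouldn't favour either group, and it averages down to a few micrometres across 90 and 60 people. Poor penetration would mainly truncate the thickest choroids, which would shrink the gap. To manufacture it, I'd have to draw the line about 40 µm too deep in patients alone, across sectors, despite the same instrument, technician and quality threshold. That isn't plausible. Matching and morning scans also cover age, eye length and daily variation.

I can claim that, in this sample, people with type 1 diabetes and no retinopathy have a thicker macular choroid than matched controls, by about 40 µm or 13% centrally, with the same direction across the macula. I'll report this as a cross-sectional association, with its confidence intervals.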